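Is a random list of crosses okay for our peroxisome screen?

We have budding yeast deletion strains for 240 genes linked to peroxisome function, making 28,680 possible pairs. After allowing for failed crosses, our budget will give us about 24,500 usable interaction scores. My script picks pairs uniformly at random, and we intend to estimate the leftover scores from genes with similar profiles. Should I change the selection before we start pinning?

Best answer: Keep your random list. Scattering can become a problem when half or more of the pairs go unmeasured, probably because genes then share too few partners to reveal which profiles match. That is when crossing a random reference panel against everything may help. You will measure about 85%, comfortably above the rough 60% guideline for scattering, and two genes will share around 240 × 0.85² ≈ 173 partners. Findings on these designs vary, so withhold some scores from the entire imputation and confirm that it predicts them adequately.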